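Fruit fly sperm mature in bundles of sixty-four, and travelling cones of actin separate them. You can watch those cones advance beautifully in a mutant, yet find by electron microscopy that many sperm never received their own membranes. Movement doesn't guarantee enclosure.

Now picture algae stored in the dark. Their resting fluorescence ratio can look healthy when they can no longer sustain measurable photosynthetic electron flow. With both flies and algae, the easy observation asks less of the system than the real task does.

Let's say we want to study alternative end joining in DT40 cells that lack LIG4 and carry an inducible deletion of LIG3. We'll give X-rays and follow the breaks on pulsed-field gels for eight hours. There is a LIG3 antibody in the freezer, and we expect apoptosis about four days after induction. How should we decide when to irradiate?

Binding an antibody is our easy observation, like cone movement or fluorescence, and sealing DNA is the real task. Trust the blot, and we may believe the enzyme is still working until our cells are dying. In DT40, extract ligation can be almost gone by days 2 to 3 while the band hangs on. We don't know the mechanism, and results elsewhere are mixed, so test it yourselves.

Make whole-cell extracts from induced and control cultures each day, and count apoptotic cells. Put 0.5 to 2 µg with 50 ng of sticky-ended linear plasmid for an hour at 25°C. The joining you see is mostly LIG3's, even though LIG1 can support repair in these living cells. Irradiate once that joining hits bottom and before apoptosis takes off, typically on days 3 and 3.5. Don't wait for the band.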